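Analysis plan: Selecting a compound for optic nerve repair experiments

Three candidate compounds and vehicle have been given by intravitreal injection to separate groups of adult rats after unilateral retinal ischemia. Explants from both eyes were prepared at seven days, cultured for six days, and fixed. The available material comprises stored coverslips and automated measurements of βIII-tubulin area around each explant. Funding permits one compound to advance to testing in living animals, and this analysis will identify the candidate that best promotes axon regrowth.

Selection will rest on counts of GFAP-negative axons. Ischemia increases the outward migration of Müller cells and astrocytes, a subset of which express βIII-tubulin. Selecting on area could advance a compound that mobilizes glia, or reject one that helps axons while restraining glia.

1. Coverslips will be labeled for GFAP and nuclei in addition to tubulin. We will image the full perimeter of equally sized, attached explants and mask their allocation.
2. An axon will be defined as a thin, continuous fiber positive for tubulin and negative for GFAP. Absence of a nucleus will not suffice, since elongated glial processes often show none.
3. Overlapping structures will be resolved by confocal sectioning. We will not remove all GFAP-positive pixels, which would penalize axons growing along glia.
4. The primary outcome will be the number of axons intersecting a line 200 µm from the explant margin, with GFAP status checked at every intersection.
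5. Glial outcomes will be GFAP-positive area outside the explant divided by explant area, and the number of double-positive cells.
6. About five to eight explants will be averaged per retina. Each rat will contribute one injured-minus-fellow difference, and each compound will be compared with vehicle on those differences.
7. Tubulin area will be partitioned into axonal, glial, and ambiguous signal, because the glial share has no established value. We will compare axonal area with ambiguous signal included and excluded, and check agreement with the crossings.
8. Should restaining prove impossible, clearly traceable fibers will provide a provisional ranking. Any area increase will be described as reflecting axons, glia, or both.

The candidate with the best-supported gain in crossings over vehicle will advance. Increased glial migration will not disqualify it, since real regrowth can occur alongside migration, but increased area alone will not qualify it. Regeneration in living animals will remain to be demonstrated.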